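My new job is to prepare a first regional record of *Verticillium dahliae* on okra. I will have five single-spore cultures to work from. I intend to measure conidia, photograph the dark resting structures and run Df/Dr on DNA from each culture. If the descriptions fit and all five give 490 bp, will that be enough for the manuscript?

A band forms whenever the primers copy something in my extract, and the gel shows only its length. *Gibellulopsis nigrescens* cultures can give that same 490 bp and look convincing too, so my plan could publish the wrong genus. The problem is known from just one laboratory, so I'll check my conditions with known *G. nigrescens* DNA.

Whatever that control shows, a published name needs sequence. I'll sequence all five with ITS1/ITS4, align with trusted references, trim to equal length and root the tree on *G. nigrescens* NR_149327. I'll claim only those grouping with *V. dahliae*.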